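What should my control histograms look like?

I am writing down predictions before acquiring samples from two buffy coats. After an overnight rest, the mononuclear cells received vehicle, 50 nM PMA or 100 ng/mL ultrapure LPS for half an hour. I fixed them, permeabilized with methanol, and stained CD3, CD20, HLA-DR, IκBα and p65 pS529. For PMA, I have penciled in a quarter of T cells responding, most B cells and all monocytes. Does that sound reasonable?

The detail that matters is that you are reading IκBα and phospho-p65 at half an hour. PMA activates protein kinase C, which can drive IκB kinase without added ionomycin. Predicting only a quarter of T cells would make sense if this step needed the second signal that cytokine production needs, but it does not.

Change your PMA prediction to essentially all T cells and all B cells, with no robust monocyte response. For LPS, predict a strong monocyte response and unchanged lymphocytes.

Gate CD3-positive cells, CD20-positive cells, and HLA-DR-positive cells lacking both as approximate monocytes. Overlay each on the same donor's matching vehicle gate. Responding peaks should move left for IκBα and right for pS529. An entire peak can move and still overlap vehicle, so the percentage beyond a threshold may undercount responders.

If a large T cell peak stays behind, inspect your PMA stock, incubation temperature and fixation first. These patterns come from few donors at one dose and time, so check that both buffy coats agree.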